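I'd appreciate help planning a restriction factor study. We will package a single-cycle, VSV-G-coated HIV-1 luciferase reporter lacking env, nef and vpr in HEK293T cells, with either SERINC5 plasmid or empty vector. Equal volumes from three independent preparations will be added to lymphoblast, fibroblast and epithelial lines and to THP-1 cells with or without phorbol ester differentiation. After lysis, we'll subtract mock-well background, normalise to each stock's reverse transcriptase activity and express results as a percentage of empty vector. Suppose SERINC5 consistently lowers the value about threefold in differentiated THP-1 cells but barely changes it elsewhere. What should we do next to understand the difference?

I first ask what differs between the stocks besides SERINC5. Yield or reverse transcriptase measurements might, but the same stocks go onto every cell type, so a normalisation error would shift them all. It could not readily create a threefold drop in only one, unless doses differed greatly and responses were nonlinear.

Could the reporter be responsible? Both stocks lack vpr and encode the same luciferase, and each is compared within one cell state. General effects of differentiation on promoter activity or enzyme output therefore cancel. Vpr might modify the restriction in a complete virus, but its absence does not itself create the difference. Luciferase does combine entry, integration and expression, so the affected step remains open.

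I would treat this as a real, differentiation-dependent effect of SERINC5 and locate that step next. Using matched reverse transcriptase inputs in differentiated and undifferentiated THP-1 cells, I would measure fusion, early and late reverse transcripts from DNase-treated stocks, integrated provirus and viral RNA. The first stage showing the threefold gap identifies where to look for a host factor, while equal integration with lower output would indicate an expression block. I would then confirm it in primary macrophages, including a Vpr-positive reporter.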